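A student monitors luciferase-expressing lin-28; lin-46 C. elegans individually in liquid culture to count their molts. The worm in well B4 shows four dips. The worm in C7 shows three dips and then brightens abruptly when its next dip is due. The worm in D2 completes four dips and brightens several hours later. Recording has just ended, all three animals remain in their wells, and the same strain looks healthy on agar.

**1. Should C7 and D2 both be scored as burst?**

No. Bursting increases light and is plausible for D2, whose rise follows the final molt. In C7 the rise takes the place of a dip, suggesting failure to shed the pharyngeal cuticle. That association rests on endpoint observations, and the brightness remains unexplained, so the trace proves neither the injury nor death.

**2. Which animals should the student examine, and for what?**

She should recover C7 and D2, with B4 for comparison, because growth on agar hides this strain's defect. She should view each head and vulva by differential interference contrast. Failed shedding leaves old cuticle joined through the mouth plug and can partly tear out the pharynx. Bursting pushes tissue through the vulva.

**3. If C7 has attached mouth cuticle and retained late embryos, what should she report?**

She should report four molts attempted and three completed in liquid culture. Counting dips alone would falsely imply early exit from molting. The embryos argue against immediate death, and their retention could simply reflect starvation.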